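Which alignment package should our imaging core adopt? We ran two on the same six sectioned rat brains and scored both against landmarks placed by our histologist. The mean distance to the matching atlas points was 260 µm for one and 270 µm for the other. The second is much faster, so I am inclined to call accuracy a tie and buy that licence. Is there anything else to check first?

You cannot call it a tie yet. Both scores contain the same histologist's placement error. When that dominates, a good package and a considerably worse one get nearly equal scores. Averaging repeated clicks will not remove any mistake she makes every time.

Give both packages a test with an exact answer. Make oblique slices from the atlas at your section spacing, then rotate, shift, warp and recontrast them, recording the true section-to-atlas mapping G. Draw the warps from real registrations by both packages so neither is favoured. Run each with its normal settings, including the plane search, to obtain its mapping T. Have your histologist mark the raw simulated slices without seeing transforms or results.

If atlas point a truly lies at s and she clicks h, tabulate |T(s) − G(s)| for each package, |G(h) − a| for her, and the combined |T(h) − a|. If her error alone is near 260 µm, your original scores probably could not distinguish the packages. Weigh speed against the separate algorithm errors, and inspect real overlays too, because undamaged synthetic slices make both packages look better than they are.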